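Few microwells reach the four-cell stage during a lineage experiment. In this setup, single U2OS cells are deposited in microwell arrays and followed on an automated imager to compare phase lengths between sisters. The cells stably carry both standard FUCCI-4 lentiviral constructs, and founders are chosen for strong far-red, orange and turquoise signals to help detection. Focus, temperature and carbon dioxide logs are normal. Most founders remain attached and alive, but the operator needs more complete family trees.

The likely causes lie in the reporter line and the choice of founders. Stable lentiviral expression of the far-red histone fusion, H1-Maroon1, can hinder U2OS proliferation. In addition, Geminin-low cells with the most orange Cdt1 and turquoise SLBP are often quiescent or senescent. Loading more wells would preserve both biases.

To correct the line, return to the SLBP plasmid and take out H1-Maroon1. The other reporters are sufficient to time G1, S and G2. Check the restriction map, cut with EcoRI, recover the backbone from a gel, religate it and verify the junction by sequencing.

Replace far-red selection with SV40-driven resistance cassettes at the MluI sites, assigning neomycin to the SLBP vector and hygromycin to the Geminin/Cdt1 vector. Prepare the two viruses separately and apply both. Select for four to seven days, using kill curves to refine starting doses of about 200 µg/mL G418 and 150 µg/mL hygromycin.

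To correct the founders, sort an asynchronous culture no sooner than 48 hours after splitting. Find the cycling trajectory on a Geminin versus SLBP plot colored by Cdt1. Deposit cells from its G1 portion, where Geminin is low, SLBP moderate and Cdt1 modest. Stay below the brightest group, which parallel staining identifies by scarce Ki67, abundant p21 and oversized nuclei. Freeze early stocks, and renew working cultures within a month by thawing and re-sorting.

To maintain detection, segment a merged image of the three channels and subtract the background in a ring around each nucleus. Check sister assignments by eye, since nuclei may be lost at cytokinesis.

To confirm the repair, validate gates by DNA content and run a full-duration array with parental cells alongside. The histone effect has limited support and no established size. If parental cells also stall, investigate the wells and illumination.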